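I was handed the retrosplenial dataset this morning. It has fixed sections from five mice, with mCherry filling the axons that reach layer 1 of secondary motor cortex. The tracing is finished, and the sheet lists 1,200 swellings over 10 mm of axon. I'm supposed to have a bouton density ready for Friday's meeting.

The division gives 120 per millimetre, but of what? mCherry shows me where the axon is fat. A mitochondrion can do that without any synapse, and a synapse on a thin stretch would never have been marked. Keeping only big swellings wouldn't guarantee synapses, and would discard real ones.

I need 120 × p/s, with p the fraction of swellings that are synaptic and s the fraction of presynaptic sites we saw. I have neither. Borrowing a corticocortical p is tempting, but my pathway would have to match closely, and it would tell me nothing about s. Besides, the few available estimates disagree, and I can't tell whether biology or technique is why.

On Friday I'll show 120 varicosities per millimetre, uncalibrated. Assuming p of 0.55–0.95 and s of 0.7–1 gives roughly 65–165 boutons per millimetre. I'll call that a sensitivity range, and resample mice separately for sampling error.

If we need anything tighter, I'll request correlated electron microscopy of these axons and measure both fractions, shafts included.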